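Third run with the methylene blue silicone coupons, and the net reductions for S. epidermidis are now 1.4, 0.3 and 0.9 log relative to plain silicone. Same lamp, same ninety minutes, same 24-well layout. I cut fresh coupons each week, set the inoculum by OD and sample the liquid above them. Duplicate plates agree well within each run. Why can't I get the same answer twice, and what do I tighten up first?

Agreement within runs points to something you prepare each week. My best bet is the inoculum, so tighten that first.

1. The same OD can hide different growth phases and clumping, both of which change susceptibility. Grow a fresh colony for a fixed 16 to 18 hours, wash twice in PBS to remove broth, vortex well and confirm the starting count by plating.
2. Coupons may differ in dye loading or leaching, and a little free methylene blue kills effectively. Punch them from one sheet, soak until the rinse shows no absorbance at 665 nm, and store them dark.
3. The same lamp can deliver different doses. Fix its height, warm it up for 15 minutes, and check irradiance, liquid depth and temperature.
4. Your control may be moving, because S. epidermidis sticks to silicone. Compare the plain silicone counts with the starting counts across your three runs. If they explain the spread, sonicate the coupons and count attached survivors too.

To separate these, test two independent cultures against coupons from two different weeks on one day, in triplicate wells, including dyed coupons in the dark. See whether the difference follows the culture or the coupon.

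If scatter persists, sample at 30, 60, 90 and 120 minutes and compare slopes, since a variable lag makes a single endpoint jumpy.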